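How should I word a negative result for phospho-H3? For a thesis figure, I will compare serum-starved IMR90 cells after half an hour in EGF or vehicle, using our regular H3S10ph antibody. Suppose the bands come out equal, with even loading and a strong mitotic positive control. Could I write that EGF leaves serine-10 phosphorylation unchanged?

No, that blot wouldn't justify it. In starved IMR90 cells, the phosphorylation that EGF detectably adds at 30 minutes sits next to dimethylated lysine 9, and at least one conventional antibody is blind to that form. Your mitotic control doesn't show that yours can see it. Results aren't the same in every lab, so check directly. Validate an H3K9me2S10ph antibody on peptides, then run it beside your regular one on the same replicate vehicle and EGF lysates. A rise in the dual mark alone means your regular antibody missed the response. Write your conclusion from both blots.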